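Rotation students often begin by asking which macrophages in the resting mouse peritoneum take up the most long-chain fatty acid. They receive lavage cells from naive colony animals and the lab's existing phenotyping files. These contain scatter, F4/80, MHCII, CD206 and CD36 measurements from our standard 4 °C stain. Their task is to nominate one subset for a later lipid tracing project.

A cold surface stain counts only the CD36 exposed on chilled cells, and MHCII-high macrophages expose more within 20 minutes at 37 °C. Small MHCII+CD206+ cells look dimmer than large F4/80-high residents, yet accumulate more fatty acid.

1. Choose by measured uptake, since brightness and size mislead here. Give cells 5 µM BODIPY C16 in RPMI with 0.5 mM BSA for 20 minutes at 37 °C. Wash twice in cold BSA buffer, stain for viability and subset markers, and acquire at once. Compare within animals.
2. Include 5 nM TMRM and 20 nM MitoTracker Deep Red, because higher potential at similar mass supports the ranking.
3. Stain fixed, permeabilized cells for CPT1A for two hours at 4 °C with Fc block, and look up Cd36 and Pparg expression. All three favor the subset with higher uptake.
4. Stain CD36 on warmed and chilled aliquots, subtract background, and divide warm by cold. Values above one suggest undercounting. Calculate per subset, because plentiful residents hide shifts in rarer cells.

Internal storage remains a hypothesis, and crediting uptake to CD36 requires blockade or deletion.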